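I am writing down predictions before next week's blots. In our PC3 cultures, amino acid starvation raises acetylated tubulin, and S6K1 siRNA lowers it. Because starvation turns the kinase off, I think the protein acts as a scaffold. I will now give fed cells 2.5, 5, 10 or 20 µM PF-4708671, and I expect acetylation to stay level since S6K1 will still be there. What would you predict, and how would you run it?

Your bands arise from treatments that leave S6K1 in different states. Starvation leaves it inactive and dephosphorylated at Thr389, siRNA removes it, and PF-4708671 leaves it inactive but hyperphosphorylated. If the scaffold is the dephosphorylated, cytoplasmic form, the drug takes it away even though the protein remains. I would therefore predict that acetylation falls with dose and time, as though you had depleted S6K1.

Run your doses for three hours, and add a time course at 10 µM, with matched vehicle and a separate starved dish. Probe each lysate for phospho-Thr389, S6K1, phospho-S6, S6, acetylated tubulin and α-tubulin. Divide acetylated by total tubulin, then divide by the same ratio for vehicle. Falling phospho-S6 shows that the drug worked, even as Thr389 phosphorylation climbs. In the starved dish, both should drop.

Support for this prediction is limited, so let your series establish the size of the decline. A decline will not settle the scaffold question, because lost catalysis or another drug target could also explain it. Follow up with kinase-dead rescue and with drug treatment of S6K1-deficient cells.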